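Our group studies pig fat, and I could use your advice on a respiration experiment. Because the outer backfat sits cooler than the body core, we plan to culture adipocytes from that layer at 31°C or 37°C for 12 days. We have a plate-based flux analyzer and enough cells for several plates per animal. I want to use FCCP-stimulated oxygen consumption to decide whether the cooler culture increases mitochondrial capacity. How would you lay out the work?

The usual first attempt is to measure every plate at 37°C and take matching maxima to mean that nothing changed. That reading fails in adipocytes derived from mouse mesenchymal stem cells. Once adapted to 31°C, they reach a higher maximum than controls when both are measured at 31°C, yet the two look alike at 37°C. Their basal rate is some 2.5-fold higher either way, so the warm assay also gives an impression of lost reserve. Pig cells may or may not do the same, and your first experiment should find out.

Above all, give each animal two assay plates, with both culture groups on each. Measure one plate at 31°C and the other at 37°C, confirming that the analyzer holds the lower setting.

Include a range of FCCP doses for both groups on both plates, since one fixed dose might leave a group short of its peak. Finish with rotenone and antimycin, and subtract the remaining rate well by well, because non-mitochondrial respiration can differ between groups. Normalize to cell number.

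Next, compare cool-grown with warm-grown cells within each plate. A basal rate almost as high as the maximum should make you look for a hidden difference. On the 31°C plate, bear in mind that the controls have just been cooled, which slows them and may exaggerate the gap.

For corroboration, save material to measure mitochondrial relative to nuclear DNA, ADP-driven respiration in isolated mitochondria, and NDUFB8, SDHB and UQCRC2 by immunoblot. A joint rise that matches the 31°C result supports greater capacity, although it cannot itself demonstrate masking.

Then fix your protocol. Should a different FCCP dose reveal the gap at 37°C, switch to that dose. Should both plates tell the same story, drop one temperature. Should the gap show only at 31°C, continue with both and publish each maximum alongside the temperature at which you measured it.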